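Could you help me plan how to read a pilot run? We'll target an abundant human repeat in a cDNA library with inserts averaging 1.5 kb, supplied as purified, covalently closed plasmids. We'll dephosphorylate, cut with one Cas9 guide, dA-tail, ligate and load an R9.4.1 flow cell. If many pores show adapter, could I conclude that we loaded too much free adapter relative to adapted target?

That reading assumes that the uncut background is inert, and plentiful material can do a lot with a little surviving reactivity. PCR-amplified cDNA is a case in point. Its 3′ hydroxyls outlast phosphatase and apparently carry adapters through cleanup, occupying over half the pores unless first blocked with terminal transferase and ddGTP.

However, that requires free ends on the background molecules. Your uncut plasmids are closed circles, so they offer nothing to tail or ligate, however short their inserts.

You can therefore take the ordinary interpretation. If adapter dominates, review the final bead washes and the amount of cut, ligated target, just as you would for any other library.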